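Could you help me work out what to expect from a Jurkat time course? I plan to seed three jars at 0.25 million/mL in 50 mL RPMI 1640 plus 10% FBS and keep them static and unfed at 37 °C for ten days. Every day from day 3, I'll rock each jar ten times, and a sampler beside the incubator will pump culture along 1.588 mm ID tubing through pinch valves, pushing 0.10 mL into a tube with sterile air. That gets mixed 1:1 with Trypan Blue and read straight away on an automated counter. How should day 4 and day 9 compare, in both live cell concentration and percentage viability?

An unfed Jurkat culture grows on a fixed supply of nutrients. The cells double roughly every 24 to 30 hours, then slow at around 1.5 to 2.5 million/mL as glucose and glutamine run down and acid and ammonia accumulate. From 0.25 million/mL, that takes only about three doublings, so your jars should approach their ceiling on day 4 or 5. Jurkats do not rest well in spent medium, and they begin dying within a few days. Dead cells linger and take up Trypan Blue, so the total count falls more slowly than the live count.

The sampler could distort this if it killed or retained a large share of the cells. However, the bore is over a hundred cell diameters wide, and at an assumed flow of a few mL per minute, wall shear is roughly 0.1 to 0.2 Pa, far below what ruptures cells. The valves pinch only a tiny part of the liquid, and a brief transit just after rocking leaves little time for settling. Older cells may be more fragile, but any small loss would be dwarfed by the change in the culture itself.

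Day 4 should therefore be clearly higher than day 9 on both measures. As rough estimates, expect 1.3 to 2.2 million live cells/mL at about 90% viability or better on day 4. By day 9, expect fewer than about 1 million live cells/mL, with viability around half or lower and plenty of shrunken cells and debris. The steepness of that decline depends on your subline and the gas exchange in the jars, so the direction is more certain than the day 9 figures. These concentrations refer to the culture itself, after the usual twofold correction for the dye.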